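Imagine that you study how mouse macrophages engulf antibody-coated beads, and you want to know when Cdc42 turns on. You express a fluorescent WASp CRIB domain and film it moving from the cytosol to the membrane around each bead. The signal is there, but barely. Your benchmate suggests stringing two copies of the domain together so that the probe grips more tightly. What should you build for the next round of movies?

Think about the frame before the bead arrives. Your measurement depends on the probe waiting in the cytosol. Put two WASp CRIBs side by side, and it can be on the membrane already, however weak a promoter you have tried. You might then report that Cdc42 was active before contact, when you were seeing a property of your probe.

So obtain the extra grip another way. Use the fluorescent protein as a spacer between the domains, or let dimericTomato pair up molecules carrying one domain each. Both partly relieve the problem and beat the single domain, the dimer by about twofold.

Now, our knowledge of that resting rim is qualitative, from one construct in HeLa cells, so test your macrophages. Compare each design with free fluorescent protein at rest, and abandon any with a strong outline. In dim cells, recruit the Cdc42 activator ITSN1 for five minutes and calculate 100 × (1 − after/before) for the background-corrected cytosol. Include a membrane marker, because engulfment changes shape. Rac is active there too, so check specificity and consider an N-WASP CRIB sandwich.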